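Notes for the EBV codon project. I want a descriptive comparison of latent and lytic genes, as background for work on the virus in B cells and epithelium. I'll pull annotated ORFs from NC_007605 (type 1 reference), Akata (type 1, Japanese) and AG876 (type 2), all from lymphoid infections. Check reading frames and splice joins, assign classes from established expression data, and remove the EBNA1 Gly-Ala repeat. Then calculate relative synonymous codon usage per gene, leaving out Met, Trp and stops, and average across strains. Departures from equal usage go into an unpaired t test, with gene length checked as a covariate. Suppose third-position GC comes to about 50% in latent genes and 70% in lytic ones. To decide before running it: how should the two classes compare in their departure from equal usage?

Your supposed GC values already tell us a good deal. Equal use of synonymous codons gives a third-position GC close to 50%, so the latent genes are compatible with fairly even usage, while the lytic genes cannot be. In a two-codon family, a 70:30 split gives RSCU values of 1.4 and 0.6, against 1.0 for an even split.

The main thing that could upset this is that 50% GC can conceal bias. A gene could favor A over T and C over G, or avoid CpG, while keeping its total balanced. Repeats can do this too, and some remain in EBNA-LP, EBNA2 and the EBNA3 genes. To reverse the comparison, though, these preferences would have to outweigh a 20-point compositional skew across much of the latent class, on top of the lytic genes' own preferences. You have removed the most extreme offender, the Gly-Ala repeat. EBNA-LP may still stand out, but I would expect the remainder to narrow the gap without reversing it.

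Short genes also look more biased simply because they contain few codons. That could give both classes an appreciable floor, but the latent set includes the long EBNA3 genes, the lytic set has many short ORFs, and you are already checking length. I see little reason for it to flip the result.

Expect the lytic genes to depart further from equal usage, favoring G- and C-ending codons, with latent genes closer to even but not at zero. Use an absolute or squared departure per gene, since signed RSCU deviations cancel within each amino acid. With only about nine latent genes, the direction is more predictable than the p value. The plan suits a descriptive comparison, and the difference will largely reflect base composition, so it would not by itself show translational adaptation to B cells or epithelium.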